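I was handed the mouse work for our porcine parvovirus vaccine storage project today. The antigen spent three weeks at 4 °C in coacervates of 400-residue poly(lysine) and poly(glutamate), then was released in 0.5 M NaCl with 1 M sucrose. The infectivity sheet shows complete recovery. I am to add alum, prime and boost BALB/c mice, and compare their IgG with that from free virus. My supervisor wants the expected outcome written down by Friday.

Writing "equal IgG, perhaps higher thanks to poly(lysine)" would probably get the direction wrong. I will predict lower IgG, despite cold storage and complete recovery. I am injecting the leftover polypeptides too, and they could block epitopes or crowd antigen off the alum without affecting infection.

With so little evidence, I cannot name a cause or a fold drop. I will pilot released against free virus at matched doses, adding free virus in release solution with and without polypeptides, plus polypeptides alone. The geometric mean titer ratios and their intervals will test my prediction.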